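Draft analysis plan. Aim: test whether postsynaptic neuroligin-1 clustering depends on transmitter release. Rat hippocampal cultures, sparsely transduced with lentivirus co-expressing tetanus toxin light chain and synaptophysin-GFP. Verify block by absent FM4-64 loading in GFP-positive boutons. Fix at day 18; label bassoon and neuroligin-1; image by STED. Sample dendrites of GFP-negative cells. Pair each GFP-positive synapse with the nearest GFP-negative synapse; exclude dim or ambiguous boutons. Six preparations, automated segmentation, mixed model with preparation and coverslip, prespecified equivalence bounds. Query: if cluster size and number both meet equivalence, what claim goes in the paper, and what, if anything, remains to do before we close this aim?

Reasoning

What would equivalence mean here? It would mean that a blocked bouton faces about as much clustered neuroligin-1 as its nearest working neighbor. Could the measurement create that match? It could if the neighbor is not working. Seeing GFP takes many molecules, whereas a little light chain can keep cleaving VAMP2 for days. A weakly expressing neuron could therefore have silent boutons with no visible GFP. Excluding dim boutons would not remove them. Such controls would shrink any real difference toward zero, and six preparations would only make that biased estimate precise.

Does the FM4-64 check cover this? As written, it examines only green boutons. I would also score loading in GFP-negative boutons, identified independently by bassoon, against toxin-free cultures.

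What would each result mean? If they fail to load no more often than toxin-free boutons, the pairing stands. The paper could then say that clustering does not require toxin-sensitive release from the apposed bouton. If failures are more common, the controls are contaminated. I would then compare green toxin synapses with green synapses in sister cultures given reporter-only virus.

Without that check, equivalence is inconclusive and the aim stays open.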